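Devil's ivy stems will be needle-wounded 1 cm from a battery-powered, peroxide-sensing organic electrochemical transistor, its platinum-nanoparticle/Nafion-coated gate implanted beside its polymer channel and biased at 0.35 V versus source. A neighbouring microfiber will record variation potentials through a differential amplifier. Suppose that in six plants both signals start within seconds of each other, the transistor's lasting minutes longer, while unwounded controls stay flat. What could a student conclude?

The student could conclude that wounding triggers a variation potential and a longer-lasting signal consistent with a rise in peroxide, beginning at nearly the same time about 1 cm away. The timing does not establish that either causes the other.

Platinum catalyses peroxide oxidation at the gate, which changes the effective gate voltage and hence the channel current, while Nafion limits access by anionic interferents such as ascorbate. Since a transistor also responds to voltage, one might wonder whether it simply picks up the variation potential. However, its battery-powered circuit floats, and the gate sits beside the channel, so both experience almost the same shift in tissue potential and the bias between them changes little. Direct pickup would also follow the voltage trace, whereas this signal outlasts it by minutes.

The flat controls argue against spontaneous drift, and agreement across six plants shows that the paired response is reproducible. Establishing whether one drives the other would require blocking each in turn.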